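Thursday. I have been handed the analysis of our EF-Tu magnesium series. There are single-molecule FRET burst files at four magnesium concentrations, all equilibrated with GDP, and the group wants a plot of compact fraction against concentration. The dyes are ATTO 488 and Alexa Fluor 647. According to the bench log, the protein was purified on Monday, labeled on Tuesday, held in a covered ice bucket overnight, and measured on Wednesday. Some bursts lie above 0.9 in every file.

Do I need new protein before trusting those high bursts? I would want it if these were unchecked freezer aliquots, because thawing labeled EF-Tu sometimes creates molecules at E = 0.9–1 that pass for compact ones. But the log accounts for every day, and the sample never got colder than the ice bucket. There was no thaw to worry about. I will select doubly labeled molecules, fit the open and compact populations with the high bursts included, and plot the compact share of the total area at each magnesium concentration.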